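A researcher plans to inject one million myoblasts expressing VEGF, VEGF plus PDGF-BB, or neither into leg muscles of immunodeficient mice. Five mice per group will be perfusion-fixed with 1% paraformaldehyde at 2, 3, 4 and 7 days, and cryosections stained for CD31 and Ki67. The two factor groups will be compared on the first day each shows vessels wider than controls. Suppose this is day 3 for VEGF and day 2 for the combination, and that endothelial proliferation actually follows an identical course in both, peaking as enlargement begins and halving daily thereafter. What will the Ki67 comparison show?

Ki67 scoring grew up on tumours and lymphoid tissue, where the cells of interest are abundant, their nuclei are easy to assign, and proliferation is fairly steady. Your muscle differs in two relevant ways.

First, thin endothelium lies against pericytes, myoblasts and inflammatory cells, any of which may be dividing. PDGF-BB recruits pericytes, so assigning their nuclei to CD31-positive vessels could inflate the combination's score. However, endothelial proliferation should be high at the onset of enlargement, so many nuclei would have to be misassigned to create a large difference. Confocal scoring of nuclei enclosed by CD31, expressed as a fraction of endothelial nuclei, should keep this error small. Ki67 can also linger as cells stop cycling, but that would affect both groups alike.

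Second, proliferation here changes quickly, so the delay between onset and sampling matters. VEGF's onset is bracketed between days 2 and 3, whereas day 2 is your first observation of the combination. If its enlargement began a full day earlier relative to sampling, it would show half the Ki67 index despite an identical course. A systematic gap that large would probably require enlargement by about day 1. That seems unlikely, since the implanted cells must build up a local factor supply and quiescent endothelium needs roughly a day to re-enter the cycle. More probably, both groups are caught within a day of onset. A half-day mismatch would still give about a 1.4-fold difference in either direction, so a modest gap should not be attributed to PDGF-BB. A day 1 group would confirm the bracket.

I expect the comparison to show similarly high endothelial Ki67 fractions for VEGF on day 3 and the combination on day 2, both near their peaks and well above controls. Each should fall to about half a day later, with the combination simply running about one day ahead.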